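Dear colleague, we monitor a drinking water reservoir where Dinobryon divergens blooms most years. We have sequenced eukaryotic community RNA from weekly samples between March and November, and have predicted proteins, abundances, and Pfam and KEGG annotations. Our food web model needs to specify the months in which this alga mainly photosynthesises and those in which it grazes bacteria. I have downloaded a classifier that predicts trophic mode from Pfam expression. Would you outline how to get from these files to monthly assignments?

Build the Dinobryon bin twice, from two different reference databases, and carry both versions through to prediction. Transcripts without a close reference match drop out, and the classifier treats their genes as inactive. The same reads can thus show a grazing season with one database and none with another. Bootstrapping cannot reveal this.

1. Inspect EukProt and PhyloDB, for example, for your species, and add transcriptomes for missing reservoir taxa. Record any sources they share, because matching answers from the same material offer little reassurance.
2. Search your proteins against each separately, holding settings constant. Begin with best hits above 90% identity, bearing in mind that this threshold has not been validated.
3. Make a Pfam expression profile for every sample under each database. Exclude those failing the model's completeness requirement, such as more than 800 expressed Pfams. Retain its selected features, give missing ones zeros, transform with the scaler fitted to its training data, and classify.
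4. Take the majority of each month's weekly calls within each database.
5. Display the two calendars together, with different symbols for conflict and too little data. A switch in just one is unresolved. Investigate by comparing the bins' contigs and detected model features.
6. In each bin, sum transcripts per million by KEGG pathway. Follow photosynthesis and carbon fixation through the year alongside digestion, fatty acid degradation and autophagy. The latter group only hints at grazing, since phototrophs use it too.
7. Compare even unanimous calls with those pathways and Dinobryon's known biology. A heterotrophic label during strong photosynthetic expression may conceal mixotrophy.

Enter a predicted seasonal change in your model only if it holds under both databases and suits the pathway evidence. Confirm it by measuring uptake of labelled bacteria.

Evidence for this database effect is narrow. Its frequency, the better database and the value of pooling are unknown, so your paired runs are the check for your reservoir.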